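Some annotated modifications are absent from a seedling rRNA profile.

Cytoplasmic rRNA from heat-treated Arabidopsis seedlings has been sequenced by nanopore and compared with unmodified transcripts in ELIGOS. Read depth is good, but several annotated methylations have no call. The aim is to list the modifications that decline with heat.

Process untreated wild-type seedlings identically, and inspect about five nucleotides either side of each site. The annotation alone cannot tell you what is detectable, and neither can chemistry, since one site may be visible while another with the same modification is missed. If untreated plants also lack the call, record it as undetermined. If only the well-covered heated sample lacks it, record a candidate reduction, compare error rates and confirm with a site-specific assay. Findings are inconsistent across laboratories, so verify detectability for your own organism, kit and software.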